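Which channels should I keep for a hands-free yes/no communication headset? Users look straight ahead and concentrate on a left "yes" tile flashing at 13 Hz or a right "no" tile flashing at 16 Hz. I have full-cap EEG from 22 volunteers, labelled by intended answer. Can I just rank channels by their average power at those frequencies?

You need channels that change with attention. These can be ipsilateral to a tile although its response peaks contralaterally, so ranking pooled power could discard them. How often this happens is uncertain, so check your recordings.

For each tile, compute everyone's attended minus ignored power across the cap. Form clusters by adding neighbouring, same-sign paired t-values with p < .05. Randomly negate volunteers' entire maps 1,000 times, storing each maximum absolute cluster sum. Keep clusters beyond the 97.5th percentile in magnitude, which covers both tiles. Then validate those channels on new users.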